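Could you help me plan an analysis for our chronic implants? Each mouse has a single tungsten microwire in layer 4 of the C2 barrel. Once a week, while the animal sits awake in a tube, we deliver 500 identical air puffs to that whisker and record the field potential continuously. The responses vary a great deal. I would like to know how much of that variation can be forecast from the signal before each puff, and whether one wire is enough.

One wire there should be enough. Put your effort into the frequencies you use to describe prestimulus state. The customary index divides 1–5 Hz power by 1–50 Hz power, a choice inherited from anesthetized animals. Quiet and active waking differ up to roughly 20 Hz, which is probably why that index can cost you about a third of the attainable explained variance.

Treat each session separately.

1. Lock away 30% of the puffs for testing.
2. Take the first 25 ms of each response, timed from air arrival, and subtract its onset voltage. Fit two principal components to the training responses.
3. Calculate level as the average over the final 10 ms before onset minus the average from 1000 to 200 ms before onset. Use causal filtering, since zero-phase filters smear the response backward.
4. From the preceding two seconds, calculate R(a,b) = power(a to b Hz) / power(1 to 50 Hz). Try several values of a starting at 1, and run b from 5 to at least 40. This range matters most, because the best upper edge typically lies far beyond 10 Hz.
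5. For every band, train a support vector machine on level and R to classify each component's weight into quintiles. Predict the chosen quintile's mean and rebuild the waveform.
6. Select the band by five-fold cross-validation on training puffs. If a session is too short for tuning, start with about 1–27 Hz.
7. On the locked puffs, score both your band and 1–5 Hz as 1 − (summed squared error / summed squared deviation from the mean response). Trust a gain that exceeds two resampling standard errors, provided shuffling trials abolishes prediction.

Give the band alongside every score. If the 1–5 Hz score disappoints, a more elaborate classifier cannot restore what that ratio threw away.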